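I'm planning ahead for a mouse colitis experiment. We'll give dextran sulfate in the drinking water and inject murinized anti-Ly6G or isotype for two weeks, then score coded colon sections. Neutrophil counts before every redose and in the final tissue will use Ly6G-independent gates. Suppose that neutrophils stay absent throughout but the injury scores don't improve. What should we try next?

Most people would suspect rebound between injections, but the counts you describe would exclude it.

What those counts leave open is the rest of the infiltrate. Sustained removal of one cell type can be accompanied by expansion of another, and when both can injure tissue, an unchanged score may conceal a change in who is doing the damage.

Monocytes are the candidates in your colon. If they increased enough to offset the benefit of losing neutrophils, you would wrongly conclude that neutrophils are irrelevant. In phorbol ester skin inflammation, murinized anti-Ly6G can deplete completely while raising monocytes in both blood and tissue. We don't know the mechanism or whether the extra cells alter disease, and carrying this over to the gut is a suspicion that needs testing.

Your next move should therefore be to look for a gain, ideally using the samples you already plan to take. Count CD115-positive monocytes per microliter of blood, adding bleeds at baseline and 24 hours after doses, and Ly6C-high monocytes per colon. Compare these with the colitic isotype group.

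If the counts are convincingly stable, this concern gives you no reason to repeat. If they are higher, rerun with rat 1A8 and its own control, checking that it leaves monocytes alone while substantially reducing colonic neutrophils. It is a weaker depleter, so you may need genetic neutropenia, validated likewise. Improvement under the second regimen alone would point toward monocyte compensation, while no improvement under either would argue against a neutrophil contribution.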